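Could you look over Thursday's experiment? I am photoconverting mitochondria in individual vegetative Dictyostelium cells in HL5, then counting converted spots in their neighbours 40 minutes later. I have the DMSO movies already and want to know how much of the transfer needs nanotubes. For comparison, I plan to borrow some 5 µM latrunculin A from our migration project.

Use 50 µM cytochalasin D for that comparison. Dictyostelium still forms tubes in latrunculin A, and 10 µM latrunculin B boosts them roughly 25-fold, possibly with help from microtubules. Subtracting either could hide real transfer.

The evidence is slim, so first image live cells in vehicle, cytochalasin, 10 µM latrunculin B, and both, matching DMSO and leaving the drugs on. Latrunculin alone should produce plentiful tubes, while both cytochalasin dishes should have essentially none. If so, subtract cytochalasin transfer from same-day vehicle transfer and label the difference cytochalasin-sensitive.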